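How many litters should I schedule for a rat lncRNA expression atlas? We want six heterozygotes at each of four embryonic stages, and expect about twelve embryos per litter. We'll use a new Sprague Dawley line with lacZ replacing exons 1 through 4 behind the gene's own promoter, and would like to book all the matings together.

Best answer: The arithmetic says roughly two litters per stage, allowing a margin, but it assumes that a gene stripped to its promoter still drives normal expression. Deleted exons and introns can hold control or splicing elements, so a good knockout may be a poor reporter.

That is the suspected reason why, at mouse Hotair, a near-complete replacement from exon 1 gives the mutant phenotype without reporting, whereas an exon 2 replacement stains correctly. Exon 1 designs generally work in mice, but yours is unvalidated, and you could spend eight litters mapping false negatives.

Book a pilot first. At a stage when wild types demonstrably express the RNA, stain about five heterozygotes for up to 24 hours with wild-type littermates and a proven lacZ control. Schedule the rest if staining matches the RNA. If only the positive control stains, budget for in situ hybridization or an exon 2 allele.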